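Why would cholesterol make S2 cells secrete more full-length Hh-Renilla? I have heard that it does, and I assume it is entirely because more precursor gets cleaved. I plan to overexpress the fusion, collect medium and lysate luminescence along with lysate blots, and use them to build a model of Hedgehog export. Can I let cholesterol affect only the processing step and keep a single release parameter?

Cholesterol concentrate does increase both cleavage and secretion of this fusion, and it does not increase secretion of HhN fusions. Your explanation is the likely one, though it is unproven, because the concentrate's lipids or carrier might also help anchored Hh leave the cell. To see what your model needs, start from what each reading contains.

Let P be cellular precursor, M be mature cellular protein, and S be secreted protein. Cleavage consumes cholesterol and turns P into M. In unsupplemented medium, the cholesterol supply limits that conversion. Only processed fusion is detectable in the medium, so S comes from M.

If both forms give the same light per molecule, total medium activity is proportional to S and total lysate activity to M + P. The usual secretion ratio is therefore

R = S/(M + P).

The blot gives the processed fraction,

f = M/(M + P).

Dividing cancels the total and leaves

R/f = S/M.

Thus R is the product of a processing term, f, and a release term, S/M. Fitting a release parameter to R alone would count a cholesterol shortage as poor export.

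Collect the data as follows.

1. Make supplemented medium your reference condition. Use 4 µL of 250× cholesterol concentrate per mL throughout expression, with the same dose for any constructs you compare.
2. Because you are asking about mechanism, also run unsupplemented and carrier-only cultures.
3. Harvest them together and calculate R for each.
4. Quantify the processed band near 56 kDa and the precursor above it, then calculate f and R/f. Do this for supplemented cultures too, as they may retain precursor.

If the concentrate raises f while R/f holds steady, and carrier alone has no effect, keep one release parameter. If R/f also rises, or carrier alone increases release, let release depend on the medium as well, and fit your reference value from the supplemented cultures.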